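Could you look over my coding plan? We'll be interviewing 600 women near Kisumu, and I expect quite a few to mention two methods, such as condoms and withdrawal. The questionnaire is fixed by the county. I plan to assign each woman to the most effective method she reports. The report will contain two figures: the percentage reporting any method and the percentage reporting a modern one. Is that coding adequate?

Yes. Coding matters when you estimate traditional use, or compare how much each type gains when interviewers ask about methods one by one. Such prompting can raise modern reports too, though results differ between labs and it needs a local pilot wherever it is considered. You, however, need only total and modern prevalence from a fixed questionnaire. A woman reporting condoms and withdrawal counts once in each of your figures under either rule, whatever led her to report them. Go ahead and code by most effective method.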